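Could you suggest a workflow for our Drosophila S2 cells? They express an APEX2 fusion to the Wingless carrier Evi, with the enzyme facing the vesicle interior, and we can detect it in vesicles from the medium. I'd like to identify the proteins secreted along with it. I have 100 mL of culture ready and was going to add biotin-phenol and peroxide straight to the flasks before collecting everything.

Collect the vesicles first and label them apart from the cells. In the flask, cells can become biotinylated while fusion-bearing vesicles show nothing, possibly through dilution, and isolating them afterwards won't restore signal.

Spin out cells and debris, reduce the medium roughly tenfold by ultrafiltration, and make a pellet by polymer precipitation. Keeping it intact, give it 30 minutes in 500 µM biotin-phenol and one minute with 1 mM H2O2. Quench, wash carefully and lyse. This advice rests on limited HEK293 experience, so verify that your streptavidin signal depends on peroxide.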